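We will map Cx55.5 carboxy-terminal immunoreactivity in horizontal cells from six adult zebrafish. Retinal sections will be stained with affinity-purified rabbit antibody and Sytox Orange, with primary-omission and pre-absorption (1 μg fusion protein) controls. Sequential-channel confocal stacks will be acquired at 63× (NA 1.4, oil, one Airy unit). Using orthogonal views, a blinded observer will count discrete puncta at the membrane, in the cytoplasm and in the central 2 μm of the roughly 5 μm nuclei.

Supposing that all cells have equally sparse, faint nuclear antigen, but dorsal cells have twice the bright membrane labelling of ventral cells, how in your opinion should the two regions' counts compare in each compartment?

Each count begins as antigen, which binds antibody, emits light through the pinhole and is finally scored as a spot. Fixation and antibody access may leave some antigen undetected, but those losses should be similar in both regions. Sequential acquisition limits Sytox crosstalk, and the controls address nonspecific staining.

The main place for signal to go astray is along the optical axis, where bright membrane light could be assigned to the nucleus and inflate dorsal counts. At NA 1.4 and one Airy unit, the optical section is roughly 0.6–0.8 μm thick. The central 2 μm of a 5 μm nucleus lies about 1.5 μm from its edge, and at least that far from the membrane. Light arriving from that distance is strongly rejected, and what remains is broad haze. To be counted, it would have to form a compact maximum inside the nucleus, whereas orthogonal views would show it strengthening towards its outside source. Haze could conceal a few borderline spots, but is unlikely to shift the comparison much.

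At the last step, brightness becomes number. Additional plaques raise the count, but brighter or merging plaques do not raise it proportionally.

Nuclear counts should therefore be low and about equal in dorsal and ventral cells. Membrane counts should be about twice as high dorsally if the extra labelling represents more resolvable puncta, and less than twice if it represents brighter ones. Nothing supposed requires a cytoplasmic difference, apart from a small dorsal excess from puncta misassigned beside the membrane.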